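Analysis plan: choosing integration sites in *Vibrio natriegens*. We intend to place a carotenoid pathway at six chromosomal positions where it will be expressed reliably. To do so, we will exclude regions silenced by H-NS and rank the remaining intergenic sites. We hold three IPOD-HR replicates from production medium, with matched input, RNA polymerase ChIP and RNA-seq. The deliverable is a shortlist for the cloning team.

The exclusion map will include sustained negative as well as positive signal, because silencer-bound DNA can be depleted from the interphase. In *V. cholerae*, AT-rich acquired regions overlapping H-NS often score negative, while positive domains are GC-richer and enriched for metabolic genes. Excluding only peaks could therefore put our pathway inside H-NS territory.

We will smooth robust z-scores over 256 and 512 bp. Domains will start where the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile, and extend while that holds, stopping at zero crossings. We will then negate the scores, recompute thresholds and repeat.

Negative domains must show depletion against input before polymerase subtraction, which can create troughs at active genes. All domains need low transcription, replicate agreement and adequate unique input coverage. Poorly mapped sites will be ineligible.

Both classes will be excluded but labelled separately. Length-preserving permutations for AT content and mobile elements will indicate the likelier H-NS class, an assignment that stays provisional without binding or deletion data.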